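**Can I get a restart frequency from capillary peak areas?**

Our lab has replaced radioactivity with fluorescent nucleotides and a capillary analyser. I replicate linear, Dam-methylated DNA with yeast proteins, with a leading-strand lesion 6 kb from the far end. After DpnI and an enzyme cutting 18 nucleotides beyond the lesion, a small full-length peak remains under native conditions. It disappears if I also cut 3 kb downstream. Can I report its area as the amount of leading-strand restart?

**Best answer**

Not yet, because that peak may include lagging-strand daughters. They can resist a cut so close to the lesion, they carry your dye, and they are duplex 3 kb downstream. They would therefore pass both tests, whichever detector you use.

Re-priming gaps can extend beyond 85 nucleotides, so cutting farther out can remove contaminants while leaving restart products intact.

1. Keep your existing site and add unique sites for two other duplex-specific enzymes at about 50 and 85 nucleotides. Check that all three cut dye-labelled duplex to completion.
2. Keep the long downstream arm, which separates full-length products from daughters unwound without restart.
3. Replicate without ligase, then cut near the origin to give the stalled strand a defined length. Placing that cut 2.5 kb before the lesion would work well.
4. Electroelute full-length DNA from a native gel. Treat aliquots with DpnI plus the first enzyme, the first two or all three.
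5. Separate each digest natively again, recover the resistant full-length material and analyse it under denaturing conditions. If your capillary cannot resolve single strands of several kilobases, use a denaturing gel and a fluorescence scanner, with a dye that tolerates the conditions.
6. Look for both the 2.5 kb stalled strand and a restart strand of 6 kb minus the gap. A population a few hundred nucleotides long is Okazaki fragments from contaminating daughters.
7. Select the shortest window that removes that population while retaining both long strands.
8. Verify that both long strands disappear with undamaged template and when you omit an essential origin-firing factor. Dye incorporated independently of replication can also produce a full-length peak.

Report the validated signal as a lower bound, because gaps ending before your outermost cut are destroyed. Support for these distances is qualitative and limited to one system, so let your own three digests decide.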